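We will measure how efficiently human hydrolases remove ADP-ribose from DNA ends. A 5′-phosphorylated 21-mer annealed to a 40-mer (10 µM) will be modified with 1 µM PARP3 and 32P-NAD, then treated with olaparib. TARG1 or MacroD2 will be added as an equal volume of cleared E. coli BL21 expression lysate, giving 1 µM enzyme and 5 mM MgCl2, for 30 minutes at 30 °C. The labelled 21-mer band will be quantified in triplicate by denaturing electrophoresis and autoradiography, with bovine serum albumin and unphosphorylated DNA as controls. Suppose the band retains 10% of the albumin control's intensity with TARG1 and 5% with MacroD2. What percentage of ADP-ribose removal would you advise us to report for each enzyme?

The assay measures radioactivity remaining at the position of the modified 21-mer. That signal falls if ADP-ribose is removed, but it also falls if the DNA carrying it is digested. Converting band loss into removal therefore requires the oligonucleotide to survive.

Here, half of the reaction is cleared bacterial lysate. BL21 lacks certain proteases but retains endonuclease I and several exonucleases, and 5 mM magnesium at 30 °C suits them well. The substrate is only about 5 µM of short DNA after mixing, with exposed 3′ ends that a 5′ adduct does not protect. Losing just a few nucleotides moves the label out of the measured band. Over 30 minutes, this could plausibly account for most or all of the loss. Bacterial pyrophosphatases might also attack the adduct, although nucleases are the more obvious threat.

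Neither control addresses this. Albumin contains none of the lysate activities, and unphosphorylated DNA only tests the requirement for a phosphate during labelling. TARG1 and MacroD2 may well remove the modification, but inactive versions in the same lysates could give much the same result. The difference between 10% and 5% could simply reflect different lysate concentrations.

No removal percentage should be reported for either enzyme from these data. The figures of 90% and 95% describe only band loss after lysate treatment. The experiment should be repeated with purified hydrolases and identically prepared catalytic mutants, with an empty-vector lysate tested to establish the background in the original conditions. EDTA can suppress most nuclease activity, since these macrodomain enzymes do not need magnesium. An independent label on the DNA should show the modified strand returning to an intact, unmodified 21-mer, while the radioactivity appears as free ADP-ribose. A time course under those conditions would then give meaningful removal efficiencies.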